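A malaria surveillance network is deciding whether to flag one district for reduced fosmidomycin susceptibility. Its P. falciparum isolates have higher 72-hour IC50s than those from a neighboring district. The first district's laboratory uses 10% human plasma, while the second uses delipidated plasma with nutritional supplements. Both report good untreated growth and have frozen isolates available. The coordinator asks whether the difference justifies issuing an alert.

**Question 1. Do these data support an alert?**

They do not yet, because district and medium are confounded. When fosmidomycin blocks isoprenoid synthesis, parasites can phosphorylate external prenols and keep prenylating proteins. Even 10% plasma offers this protection, probably through geranylgeraniol, so the same isolate can appear roughly three times less sensitive in whole plasma. Neither good untreated growth nor the drug's minimal protein binding rules this out.

**Question 2. How should the network measure the medium's contribution?**

It should test isolates from both districts in one laboratory.

1. Divide each donor's plasma and delipidate one portion, so that donor variation cannot hide the effect.
2. Remove solvent by dialysis. Supplement the delipidated medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol, which support growth but cannot replace prenols.
3. Center that medium's twofold dilutions on one third of the whole-plasma IC50. Cover sixteenfold each way, adjusting until both plateaus appear.
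4. Run the media together, calculate IC50(whole)/IC50(delipidated) for each donor and isolate, and summarize on a log scale.
5. Confirm rescue with 5 µM geranylgeraniol, extending the drug range to allow a rise of tenfold or more.
6. Include a prenol kinase knockout if available, with much lower drug concentrations. It should show no rescue and little delipidation response. A shift matching its parent's suggests another cause, such as leftover solvent.

**Question 3. How should the results guide the decision?**

An alert deserves consideration if the district difference persists in matched medium. Dividing the old values by three is inadequate, because that estimate rests on limited evidence and may vary by donor and strain. The network should also avoid calling any value a salvage-free baseline. Lipid-rich albumin contains geranylgeraniol, and delipidated cultures may obtain prenols from residual lipid or red cells. Whether salvage affects patients' treatment remains unknown.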